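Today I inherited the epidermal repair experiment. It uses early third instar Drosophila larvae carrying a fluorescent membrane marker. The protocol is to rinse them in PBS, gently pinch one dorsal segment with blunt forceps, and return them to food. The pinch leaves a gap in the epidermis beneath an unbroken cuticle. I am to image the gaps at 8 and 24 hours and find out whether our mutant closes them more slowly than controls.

Does the handling need changing? Larvae of this age regularly lose gut and fat body when a needle pierces them in PBS, because the pressurized body empties through the opening. That is when I would wound under mineral oil. Here, though, the cuticle stays unbroken, so the organs have no way out and I have no reason to add oil. I will rinse, pinch and return them to food as written, treating both genotypes alike and excluding any I accidentally tear. Then I will compare gap areas at each time.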